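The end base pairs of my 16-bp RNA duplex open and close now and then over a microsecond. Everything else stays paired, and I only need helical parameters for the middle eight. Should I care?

No, that is ordinary end fraying, which happens in real duplexes too. Your middle eight have four base pairs of buffer on each side, which is normally enough, so there is no need to restrain the ends or rerun.

Calculate the helical parameters for pairs 5 to 12 with cpptraj's nastruct, Curves+ or 3DNA, dropping roughly the first 100 ns and keeping the frayed frames. Define the pairing from an intact reference structure so that opening ends cannot shift the numbering, and use block averages of about 100 ns for error bars.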